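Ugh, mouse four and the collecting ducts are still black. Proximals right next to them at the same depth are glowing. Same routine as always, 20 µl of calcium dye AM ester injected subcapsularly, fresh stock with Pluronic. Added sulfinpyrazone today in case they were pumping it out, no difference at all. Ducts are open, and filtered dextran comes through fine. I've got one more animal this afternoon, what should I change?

Change the delivery route and put the dye straight into the lumen by micropuncture. Subcapsular injection loads proximals but leaves collecting ducts almost unlabelled, probably because little ester reaches them. Sulfinpyrazone doing nothing argues against efflux, so drop it.

Give a small bolus of filterable dextran and find a surface distal or connecting tubule, which fills after the proximals. Puncture it with a bevelled pipette, tip about 3 to 5 µm, and let flow carry the dye downstream. I'd start with 50 to 100 µM dye in filtered saline, with at most 1% DMSO, your Pluronic and a contrasting dextran to mark the path. Perfuse at 5 to 10 nl/min for 10 to 15 minutes, then wait 20 to 30. Loading can be patchy, so do several sites.

If you can't enter a lumen today, park a pipette in the interstitium beside a duct and gently pressure-eject 0.5 mM dye for a minute or two. Expect a small loaded patch. A blister under the capsule means you're too shallow.

Either way, check that duct cytoplasm is brighter than in an uninjected area, since glowing proximals prove nothing and are partly autofluorescent. Loaded duct cells can spike spontaneously, so record a good baseline before any drug.

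Less likely, the ducts are loaded but dim at resting calcium. If this mouse is still under, apply 100 µM ATP locally, and if they flash, you just need more gain or a brighter indicator.

If the ducts stay black, try loading hand-dissected ones from the other kidney, and plan on GCaMP with Aqp2-Cre or Hoxb7-Cre for the in vivo work.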